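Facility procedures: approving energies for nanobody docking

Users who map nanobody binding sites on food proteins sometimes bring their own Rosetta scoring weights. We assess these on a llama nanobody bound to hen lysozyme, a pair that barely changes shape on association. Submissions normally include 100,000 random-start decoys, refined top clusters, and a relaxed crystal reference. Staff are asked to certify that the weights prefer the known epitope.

A quick approval could certify faulty weights, because random starts may never reach a false funnel deeper than the native. Polishing existing clusters cannot exclude it.

1. Run four independent, low-resolution replica-exchange searches at three temperatures spanning bound to unbound, so partners repeatedly detach and explore.
2. Refine every pose from the cooler two levels with interchain score at most +10, because coarse ranking is unreliable. Refine the reference identically.
3. Approve provisionally only if searches agree and the native's interface energy stays clearly lowest. A clearly deeper rival means rejection; otherwise, withhold judgement.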